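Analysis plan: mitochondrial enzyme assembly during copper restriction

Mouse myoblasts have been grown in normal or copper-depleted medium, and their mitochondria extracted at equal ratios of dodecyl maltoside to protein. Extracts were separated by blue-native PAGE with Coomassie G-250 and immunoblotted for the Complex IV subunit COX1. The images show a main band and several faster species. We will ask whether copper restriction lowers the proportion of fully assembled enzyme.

We will quantify the existing blots. Coomassie would be a concern if we were measuring ATP synthase, because it can release F1 from Fo and mimic incomplete assembly. That question would require high-resolution clear-native PAGE. Our target is Complex IV, which has no such junction and is suited to blue-native immunoblotting.

Using unsaturated exposures, we will subtract background and divide the COX1 signal in mature Complex IV, including its higher-order forms, by all COX1 signal in that lane. These semi-quantitative fractions will be compared between media, with independent cultures as replicates.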